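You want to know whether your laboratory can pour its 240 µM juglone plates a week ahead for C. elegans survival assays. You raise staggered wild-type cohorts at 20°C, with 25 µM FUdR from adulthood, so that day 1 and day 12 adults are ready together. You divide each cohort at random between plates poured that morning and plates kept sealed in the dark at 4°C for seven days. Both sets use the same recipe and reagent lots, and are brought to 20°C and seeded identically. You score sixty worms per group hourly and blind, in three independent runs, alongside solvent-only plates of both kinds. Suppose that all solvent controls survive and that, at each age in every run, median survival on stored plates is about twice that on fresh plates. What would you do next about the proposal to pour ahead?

A twofold difference at both ages in all three runs is too large and consistent for me to put down to chance. Each cohort was divided at random and scored blind, so neither healthier worms nor my expectations should favour the stored plates. Hourly scoring could blur the ratio if deaths come quickly, but it would not keep placing the same group later. The older worms have had longer on FUdR, but that exposure is equal across the two kinds of plate within each age.

That leaves the plates themselves. They share a recipe, reagent lots, assay temperature and seeding, and the surviving solvent controls show that fresh agar is not lethal by itself. Sealing limits drying, and water loss would tend to concentrate the juglone and hasten death. Juglone is, however, a reactive quinone that can degrade in water and react with components of the medium. Cold and darkness slow that chemistry without stopping it, so the likeliest explanation is that stored plates deliver less active compound. I cannot say that half is gone, because survival time need not be inversely proportional to dose.

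Could I accept weaker plates, given that both ages shifted by the same factor? The age comparison did hold, but only for wild-type worms after one storage interval. A milder, longer exposure gives worms more time to induce their defences, so a mutant or treatment affecting that response might shift by a different factor. Dividing every result by two would hide that difference. Adding extra juglone to compensate would mean validating a new assay around a decaying dose, all to save a morning's pouring.

I am confident that storage changes the assay, and somewhat less sure of the chemistry, but measuring the remaining juglone would not alter my choice. I would turn down the proposal and keep pouring on the day of use. Since fresh plates probably start losing strength too, I would hold the interval between pouring and adding worms constant.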